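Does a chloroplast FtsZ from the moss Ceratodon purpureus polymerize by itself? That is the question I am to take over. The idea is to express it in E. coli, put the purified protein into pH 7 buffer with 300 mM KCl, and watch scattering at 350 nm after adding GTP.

Recombinant FtsZ1-2 and FtsZ2-1 from another moss, Physcomitrella, aggregate at neutral or acidic pH and in higher salt, yet form filaments at pH 10. If Ceratodon's protein shares that trait, I'd be measuring precipitate.

So I'll first exchange 7.5 µM portions into HEPES (pH 7, 8) and glycine (pH 9, 10), with 100 or 300 mM KCl and constant magnesium and glycerol. I'll spin without nucleotide, measure what stays dissolved, then compare GTP with GDP scattering. If pH 7–8 gives soluble protein and GTP-only assembly, I'll stay there. If only alkaline samples do, I'll take low salt and the lowest successful pH.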